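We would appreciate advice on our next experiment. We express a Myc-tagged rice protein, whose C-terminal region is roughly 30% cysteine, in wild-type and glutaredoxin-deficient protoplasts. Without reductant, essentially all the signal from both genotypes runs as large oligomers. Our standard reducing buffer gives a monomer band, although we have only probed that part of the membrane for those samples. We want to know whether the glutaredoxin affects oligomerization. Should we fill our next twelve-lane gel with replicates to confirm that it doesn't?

Spend that gel on intermediate reductant doses. Both genotypes are at the ceiling of the non-reduced assay, probably because a subunit remains in an oligomer however many disulfides hold it. Complete reduction would make them look alike as well. Partial reduction should free the less crosslinked subunits first. Your standard buffer may already be doing this, since even 4% β-mercaptoethanol can leave oligomers of such a protein intact.

1. Make fresh lysates without reductant, adding 100 mM N-ethylmaleimide at lysis to stop disulfides forming in the extract.
2. Divide each lysate among SDS sample buffers giving 0, 1, 4, 10 and 30% final β-mercaptoethanol, working in a fume hood. This series is an unvalidated starting point.
3. Give every tube the same protein concentration, time in reductant and heating, such as ten minutes at 98°C. Unequal handling can mimic a genotype effect.
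4. Load the ladder, the non-reduced pair, a reductant-free untransfected control and then the four remaining pairs. The control lane buffers against diffusing reductant.
5. Transfer and probe everything, including the wells. Calculate oligomer/(monomer + dimer + oligomer) for each lane.
6. Pick the dose at which wild type shows both monomer and oligomer clearly, and hold it fixed for independent protoplast preparations.

Evidence for this approach is limited, so check that oligomer gives way to monomer as the dose rises and that the genotypes keep their order across informative doses. A pair that is all oligomer or all monomer cannot answer your question. If thiol blocking alone produces a measurable mixture at 0%, simply compare those lanes. Estimate total expression from the 30% lanes only if their oligomers have collapsed.

More surviving oligomer in the mutant would mean greater resistance to reductant. That suggests heavier crosslinking but does not give the oligomer fraction inside cells. Find the dose again if you change the tag or extraction method.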